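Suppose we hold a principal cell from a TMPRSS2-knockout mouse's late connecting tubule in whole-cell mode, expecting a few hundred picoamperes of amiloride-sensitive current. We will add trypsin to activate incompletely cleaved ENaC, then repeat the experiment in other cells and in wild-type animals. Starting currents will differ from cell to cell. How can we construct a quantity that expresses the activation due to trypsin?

Two changes overlap in these recordings: a slow rise that occurs without enzyme, and a trypsin response that, at 20 µg/ml, usually peaks within 3–5 minutes and then declines.

Cycling 4 µM amiloride gives successive values of the sensitive current, ΔI(t). With trypsin added at zero, dividing by the value at −1 minute removes the cell's starting scale:

R(t) = ΔI(t)/ΔI(−1).

Call the fractional drift d(t) and the fractional activation a(t). Assuming that drift adds equally to treated and mock-treated cells, we have:

R_treated(t) = 1 + d(t) + a(t)

R_mock(t) = 1 + d(t).

A plain before-and-after ratio therefore contains d(t). Mock exchanges in the same segment and genotype let us remove it:

a(t) ≈ R_treated(t) − mean R_mock(t).

Subtraction cannot restore a response that has already faded, so t must be early. Locate the peak by following a few treated and mock cells per group for 10–15 minutes. If it lies outside 3–5 minutes, shift t for all groups. Otherwise, report R_treated(+3) − mean R_mock(+3).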